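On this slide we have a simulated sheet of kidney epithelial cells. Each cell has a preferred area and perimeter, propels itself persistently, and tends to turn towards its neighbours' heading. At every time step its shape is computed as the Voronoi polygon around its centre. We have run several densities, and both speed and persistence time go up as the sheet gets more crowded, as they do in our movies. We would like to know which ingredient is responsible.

Take the trend as a real property of this model, and start switching ingredients off. Remove the turning rule first, rerun the same densities, and compare the curves. Then restore it and vary the mechanical terms one by one.

Some of you may have heard that crowded simulations can run fast for a spurious reason. That happens in Cellular Potts models, where a cell is merely a collection of pixels sharing a label. Propulsion can tear that collection apart, and the pieces filter through cells that ought to block them. There you would count pieces and rerun with connectivity enforced before interpreting anything. But look at how we get our shapes. A Voronoi polygon is one convex region by construction. It has no pixels to shed, so that rerun has nothing to fix.

So we carry on. If the rise goes when turning goes, alignment is needed for it in this model. Remember that matching the movies shows only that our rules are sufficient. Ruling out a secreted signal takes an experiment.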